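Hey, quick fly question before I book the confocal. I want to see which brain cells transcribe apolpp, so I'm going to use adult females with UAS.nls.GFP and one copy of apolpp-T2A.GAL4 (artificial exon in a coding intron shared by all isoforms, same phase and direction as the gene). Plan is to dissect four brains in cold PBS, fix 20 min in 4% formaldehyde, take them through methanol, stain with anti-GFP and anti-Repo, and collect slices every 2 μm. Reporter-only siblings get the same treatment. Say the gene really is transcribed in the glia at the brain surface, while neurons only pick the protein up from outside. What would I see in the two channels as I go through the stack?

GAL4 is translated from the apolpp transcript and released as a separate protein at T2A, so it stays in the cells that transcribe the gene. Neurons taking up secreted ApoLpp get no GAL4 with it. Could the cassette fail to make working GAL4? That would mainly happen with the wrong frame, the wrong orientation or an intron that some isoforms skip, and your insertion avoids all three. Methanol can dim native GFP, but your antibody covers that.

So in the first slices you should see a sheet of flattened GFP-positive nuclei that are also Repo-positive. As you go deeper, that sheet becomes a thin double-labelled rim around the brain, perhaps with faint cytoplasmic GFP. Repo will also mark the cortex and neuropil glia inside, which will lack GFP unless they transcribe apolpp too. Neuronal nuclei will be negative in both channels, however much protein those cells take up. Your reporter-only siblings should show the same Repo pattern with only background in the GFP channel.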